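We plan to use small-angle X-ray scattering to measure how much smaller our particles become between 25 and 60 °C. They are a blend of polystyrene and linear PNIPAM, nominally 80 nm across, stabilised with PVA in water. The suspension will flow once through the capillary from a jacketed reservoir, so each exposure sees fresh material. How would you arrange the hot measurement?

Radiation damage is most users' fear, but your single-pass flow deals with that. I would look instead at the reservoir, where loosely associated material will cross a transition at whatever speed the jacket happens to allow. Assemblies formed in such a crossing can stay as they were made, with slower changes giving coarser ones, probably because fewer get started.

Similar PLGA blends shrink far less when warmed slowly, and standing in hot water doesn't appear to even things out. I can't be sure that yours will follow suit, but a sluggish reservoir could hide most of their response.

Treat hot size as dependent on heating rate until you've checked. Keep the reservoir at 25 °C and use an inline heater to reach 60 °C directly, at 10 °C/min or faster, with the capillary also hot. Locate the transition separately, stepping by 1 °C from 30 to 36 °C before finishing at 60 °C. A larger final size there would confirm the dependence. Calculate the reduction from the direct heating, and publish the achieved rate with it.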